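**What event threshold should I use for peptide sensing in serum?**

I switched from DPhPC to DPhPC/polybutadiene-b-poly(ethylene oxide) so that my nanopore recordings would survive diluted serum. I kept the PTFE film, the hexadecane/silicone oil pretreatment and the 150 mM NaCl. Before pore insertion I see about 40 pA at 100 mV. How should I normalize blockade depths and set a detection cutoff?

**Best answer**

Replace your pretreatment before choosing a cutoff. Assuming a zeroed amplifier, you have about 0.4 nS of leak. It inflates the apparent open-pore current and makes fractional blockades look too shallow, and subtracting it only works while it stays constant.

The leading suspect is silicone oil. It is fine for your old DPhPC membranes, but hybrids like yours are reported to need it left out in order to seal.

Move to a film and chamber without silicone residue, apply 4% v/v hexadecane in pentane, and let it evaporate for two minutes. After the membrane has settled, look for a bilayer-like capacitance and [I(V) − I(0)]/V below roughly 0.1 nS. Support for this fix is only qualitative, so confirm it by running hybrid and lipid membranes several times on each oil.

Then insert a pore and measure its conductance afresh, since hybrids can favor a smaller oligomer. Calculate depth as (open current − blocked current)/(open current − pore-free current), and set your cutoff beyond the fluctuations in a serum blank.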